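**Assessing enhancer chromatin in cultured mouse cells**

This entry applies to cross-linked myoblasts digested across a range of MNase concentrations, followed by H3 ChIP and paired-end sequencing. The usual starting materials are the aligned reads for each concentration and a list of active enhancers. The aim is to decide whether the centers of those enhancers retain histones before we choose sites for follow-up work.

1. Extract fragments under 140 bp, because even gentle digestion cuts fragile nucleosomes that short, leaving false gaps in nucleosome-sized tracks.
2. Divide each digest's short-fragment counts by its short-fragment total, because intact nucleosomes dominate all-size profiles.
3. Find peaks in the gentlest digest, since stronger digestion destroys these particles and fragments ordinary ones.
4. Confirm that peaks weaken as MNase increases, which indicates instability.
5. Check that peaks recur within enhancer troughs across replicates, because evidence outside fly and yeast promoters is thin. Absent peaks may reflect insufficient depth.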